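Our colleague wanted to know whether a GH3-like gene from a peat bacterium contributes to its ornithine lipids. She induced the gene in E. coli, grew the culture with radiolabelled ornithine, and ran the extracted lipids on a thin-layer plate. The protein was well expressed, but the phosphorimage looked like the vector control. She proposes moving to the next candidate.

Labelling growing cells is customary, but it can miss a working GH3-like enzyme entirely. Scarce free fatty acid is a possible, unproven reason. Before dropping the gene, she should incubate crude extract with labelled ornithine, ATP, Mg²⁺ and Triton-dispersed fatty acid, then repeat the chromatography beside an identically treated vector extract. Palmitate needs its own reaction alongside the 3-hydroxy acid suggested by the native lipid, since the latter may yield only a faint spot where palmitate yields a strong one. Her remaining GH3-like candidates should go straight into this assay.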